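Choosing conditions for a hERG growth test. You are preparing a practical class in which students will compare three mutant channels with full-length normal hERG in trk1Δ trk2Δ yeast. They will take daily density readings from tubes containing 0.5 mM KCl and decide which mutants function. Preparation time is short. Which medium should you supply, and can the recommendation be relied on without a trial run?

hERG-dependent growth needs several millimolar potassium: it appears at 5 and 10 mM KCl, but not below 2 mM. At 0.5 mM, normal channels look broken. You can adopt the control design without rehearsal, but not the concentration, which comes from one strain, with results differing between labs. Titrate normal hERG against empty vector in the class's strain and medium beforehand. Supply a concentration where they separate repeatably and a nonconducting mutant, comparably expressed at the surface, gives no rescue. If none qualifies, use another assay.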